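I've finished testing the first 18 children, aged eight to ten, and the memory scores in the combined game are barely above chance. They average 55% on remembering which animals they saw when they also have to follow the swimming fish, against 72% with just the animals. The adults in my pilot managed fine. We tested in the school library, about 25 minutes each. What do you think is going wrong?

My best bet is that the memory game is simply too hard for this age. Assuming chance is 50%, a score of 72% leaves only 22 points to lose, so an ordinary dual-task cost puts children near the floor. Adults have more capacity and better rehearsal strategies, so settings that suit them often do this.

I'd pause and adjust the difficulty for each child. Start with two animals, shown for about a second each, and add more until they score around 85% on animals alone. Separately, set the fish speed to give about 85%, starting with one target fish. Then keep those settings fixed for the combined game.

The next possibility is that they drop the animals because the fish are more engaging, or because they forget that both count. Look at the fish scores: good tracking with chance memory suggests they are choosing one task, while poor scores on both suggest overload or confusion. Give stars for both parts, have them explain the rules back, and include a few very easy combined trials. Missing even those points to instructions or attention.

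Fatigue or library distractions could add to it, especially if the combined game always came last. Compare early and late trials, and if scores slide, use two 15-minute sessions with short, counterbalanced blocks, seating the child facing a wall. Also check that the animals-only game has the same delay before the test, ideally with the fish swimming but ignored.

Before reprogramming, plot each child's combined score against their animals-only score. If the strongest children stay clearly above chance, difficulty is probably the explanation. Then try the easier version on five or six new children, aiming for combined scores of about 65 to 75%. If individual adjustment takes too long, use fixed loads of two and three animals with slower fish. Keep these 18 as a pilot, since they show a cost, although the floor may hide its full size.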